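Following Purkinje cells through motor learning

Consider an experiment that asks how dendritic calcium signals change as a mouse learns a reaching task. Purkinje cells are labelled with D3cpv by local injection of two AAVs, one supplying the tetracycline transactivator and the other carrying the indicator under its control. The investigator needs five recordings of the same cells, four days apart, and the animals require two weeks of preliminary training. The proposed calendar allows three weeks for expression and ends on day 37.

The calendar should be built backward from the time the labelled cells begin to fail. With this amplified expression, Purkinje cells remain usable for roughly three weeks, so the customary wait can consume their entire useful period. Intraperitoneal mannitol (15%, 30 mL/kg), given 15 minutes before the virus, roughly doubles it. Counting injection as day 0, cautious deadlines are day 18 without mannitol and day 41 with it.

The latest start equals deadline − (sessions − 1) × spacing. This series spans 16 days, so it must begin by day 2 without mannitol, which is impractical, or by day 25 with it. The investigator should therefore use mannitol and begin once recovery, training and brightness allow. Training can precede injection if the headplate is implanted separately.

Because the supporting evidence is sparse, a pilot should follow the same cells every two to three days, with the deadline set two to three days before any swelling or loss. Stacks at each session and three days after the last identify suspect recordings. Neither moderate brightness nor normal resting calcium guarantees that a cell will survive.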